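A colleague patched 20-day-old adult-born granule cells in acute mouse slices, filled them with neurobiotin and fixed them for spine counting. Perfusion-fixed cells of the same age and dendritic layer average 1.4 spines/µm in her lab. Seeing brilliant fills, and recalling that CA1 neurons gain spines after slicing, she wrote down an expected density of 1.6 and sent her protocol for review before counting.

The prediction should go down. Immature granule cells filled in acute slices can show about 45% fewer spines than perfused ones. New spines may retract, and brightness cannot reveal what has gone. The CA1 gains concern unpatched neurons of another type. She should expect about 1.4 × 0.56, or 0.8 spines/µm. That factor rests on thin evidence, so she should replace it with her own pilot ratio of filled to perfused density. Any treatment needs controls prepared identically, because ratios carry between preparations better than absolute densities do.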